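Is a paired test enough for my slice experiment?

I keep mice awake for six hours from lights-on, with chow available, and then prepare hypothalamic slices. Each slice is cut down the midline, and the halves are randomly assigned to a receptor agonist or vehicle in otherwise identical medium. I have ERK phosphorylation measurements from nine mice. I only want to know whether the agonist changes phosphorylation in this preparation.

Yes. Average the slices within each mouse and condition, subtract vehicle from agonist, and run a paired t-test with nine pairs. Inspect the differences, use log values if the response is proportional, and report the effect with a confidence interval.

Feeding becomes a concern when you compare deprived animals with rested ones and credit the difference to sleep. Mice kept up can overeat, or lose something like 5% of their weight despite having food, and the hypothalamus responds to both. Labs do not all see the same thing, so anyone making that comparison should check intake and time-matched weight locally. Weight loss would call for fasted sleeping controls or supplementation, while extra eating would call for matched intake or food removal from both groups.

Your two halves come from the same mouse, however. They share its sleep history, its meals and any energy deficit, and treatment was assigned after dissection. None of those things differs between agonist and vehicle, so you need no additional animal groups. Go ahead, and describe the result as the agonist's effect in slices from sleep-deprived mice.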